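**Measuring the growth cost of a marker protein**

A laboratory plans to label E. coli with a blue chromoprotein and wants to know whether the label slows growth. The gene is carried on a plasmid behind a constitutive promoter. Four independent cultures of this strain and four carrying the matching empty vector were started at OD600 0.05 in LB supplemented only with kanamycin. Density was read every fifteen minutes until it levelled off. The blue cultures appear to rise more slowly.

The promoter is constitutive, so these cultures received no inducer. That matters because anhydrotetracycline, when added at inoculation, can slow E. coli carrying an empty tet-inducible vector. The weakened control may then conceal a protein's effect, which is why such experiments are better induced at around OD600 0.5. Here there is neither a tet system nor anhydrotetracycline, and there is no addition to postpone. The standard comparison of exponential growth rates is appropriate, and the existing curves can be used.

1. Subtract the medium blank from every reading. Keep only values within the photometer's linear range, or values obtained from suitably diluted samples.
2. Confirm that density reports growth comparably in both strains. A blue protein can absorb near 600 nm, so check representative cultures at a wavelength outside its absorption band, such as 700 nm. Use a microscope to exclude filamentation.
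3. Plot the natural logarithm of OD against time for each culture. Identify the straight portion, applying the same selection rule to both strains.
4. Fit a line to that portion. Its slope is the specific growth rate, µ, and the doubling time is ln(2) / µ.
5. Compare the four construct rates with the four empty-vector rates, for example by Welch's t-test. Each independent culture counts as one replicate, however many times it was read.
6. Report the difference with its confidence interval, together with the fractional cost, 1 − mean µ(construct) / mean µ(empty vector).

The empty vector is the proper reference because it shares the backbone, resistance marker and antibiotic exposure of the labelled strain. A reliably lower rate therefore shows that carrying and expressing the chromoprotein gene has a cost in this host and medium. If the interval includes zero, its width indicates how large a cost could have gone undetected.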